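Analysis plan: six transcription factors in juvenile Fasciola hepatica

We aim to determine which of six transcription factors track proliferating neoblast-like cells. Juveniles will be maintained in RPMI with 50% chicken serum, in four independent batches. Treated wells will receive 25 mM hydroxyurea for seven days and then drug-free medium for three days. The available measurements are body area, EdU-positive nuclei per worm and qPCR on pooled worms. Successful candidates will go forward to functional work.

**Governing expectation.** We will not require expression to rebound under this regimen. Three days after washout, worms can be growing while labelled nuclei remain at roughly a seventh of control numbers. Neoblast transcripts should then remain low, and a rebound requirement would reject them. Body area will therefore never be used as evidence of restored proliferation.

1. **Sampling.** We will collect treated and age-matched untreated worms on days seven and ten. Hydroxyurea will be replaced daily because it is unstable in solution.

2. **Labelling.** Both groups will follow identical EdU schedules. Continuous labelling at 500 µM also marks descendants, so separate worms will receive a final 24-hour pulse to measure current proliferation.

3. **Normalisation.** We will assay nanos and argonaute with the candidates. For each readout, batch and day, we will calculate R = treated value / age-matched control value. The markers will set the expected transcript decrease, since mRNA need not fall in proportion to EdU counts.

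4. **Decision.** We will advance candidates that fall with the markers on day seven and stay low on day ten while EdU and the markers stay low. Candidates that rebound alone will be classed as more likely reflecting growth or relief from drug stress. If proliferation recovers in our worms, we will expect candidates to recover too.

5. **Optional rebound test.** We will first pilot lower doses, shorter exposures and longer washouts, choose the mildest treatment that suppresses labelling, and verify that labelling returns. Growth inhibition begins at about 10 mM, but reversibility there is unestablished.

6. **Confirmation.** Seven days without serum should cut labelled nuclei to about a fifth, and candidates should decline with the markers. Specificity will be confirmed by in situ co-localisation.

**Limits.** Evidence for failed recovery is confined to this regimen, and the transcript response is inferred from cell counts. Our day-ten measurements will check both. We will not claim cell death or permanent loss.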